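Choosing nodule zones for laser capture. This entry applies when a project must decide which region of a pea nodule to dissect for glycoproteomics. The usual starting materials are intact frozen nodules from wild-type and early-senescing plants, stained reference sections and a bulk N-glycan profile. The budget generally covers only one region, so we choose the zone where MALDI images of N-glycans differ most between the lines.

1. Fix whole nodules for 24 hours in 10% formalin, then rinse, dehydrate, clear and embed in paraffin. Fresh-frozen sections may give empty maps, probably through protein loss or poor enzyme access, leaving you to choose a zone from noise.
2. Mount 7 µm sections of both lines on one conductive slide so that they receive identical treatment. Bake, dewax and rehydrate.
3. Steam for 30 minutes in citraconic buffer near pH 3 to expose the proteins. Desiccate without a water exchange, because the enzyme needs acidity.
4. Release glycans with sprayed PNGase H+ (about 100 U/mL) for two humid hours at 37°C. Apply CHCA and acquire positive-ion images at 50 µm.
5. Verify a pilot first, since support for this preparation is limited and labs report mixed outcomes. Require xylosylated and core-fucosylated sodium adducts within 3 ppm, and empty cracks as evidence against spreading.
6. Rank zones only after the pilot passes. Two blank maps do not show that the lines are alike, so troubleshoot fixation, retrieval and pH.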